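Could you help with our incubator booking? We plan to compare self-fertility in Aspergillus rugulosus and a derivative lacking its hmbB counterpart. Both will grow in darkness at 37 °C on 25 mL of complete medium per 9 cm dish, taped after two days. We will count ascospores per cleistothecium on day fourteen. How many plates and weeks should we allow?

Your booking depends on an assumption that one culture routine suits two different strains. When subjects have different optima, a common setting handicaps whichever is further from its own, and replication merely repeats the handicap. Fat cells adapted to 31 °C, for example, have higher maximal respiration than controls at that temperature, yet for unknown reasons the advantage can vanish when both are measured at 37 °C.

Your common setting is aeration, and it could make a partly fertile mutant seem sterile. In A. nidulans, hmbB deletions form tiny, nearly barren cleistothecia on taped or ordinary unsealed plates, while wild type fruits well. Deep, unsealed agar allows a few of normal size, probably by restricting oxygen moderately. For your species this is only a suspicion, so book a pilot first.

Grow both strains on taped plates, ordinary unsealed plates, and unsealed plates holding 40–45 mL. Harvest separate sets at two, four and six weeks, since the A. nidulans mutant takes four to six weeks to accumulate abundant spores, losing viability meanwhile. In triplicate, that means 54 plates and six weeks. Score the colony perimeter separately, because any full-sized bodies should appear there, and size the main experiment from the variation you find.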